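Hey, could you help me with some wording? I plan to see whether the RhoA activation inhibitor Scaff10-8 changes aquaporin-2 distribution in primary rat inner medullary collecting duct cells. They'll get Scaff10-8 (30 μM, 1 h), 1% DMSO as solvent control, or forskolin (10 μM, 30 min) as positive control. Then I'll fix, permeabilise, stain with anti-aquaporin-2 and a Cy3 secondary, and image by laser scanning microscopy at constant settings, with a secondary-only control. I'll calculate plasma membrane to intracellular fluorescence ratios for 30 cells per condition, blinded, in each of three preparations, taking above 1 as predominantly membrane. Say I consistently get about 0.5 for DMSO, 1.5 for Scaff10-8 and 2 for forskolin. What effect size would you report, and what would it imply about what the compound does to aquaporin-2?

I get a threefold increase over DMSO, or a rise of 1.0 against forskolin's 1.5, but I need to consider what counts as membrane here. The bilayer is about 5 nm thick and aquaporin-2 vesicles are roughly 50 to 100 nm across, whereas confocal resolution is roughly 250 nm laterally and worse axially. After permeabilisation, the antibody labels both pools, so vesicles parked beneath the surface look just like inserted channels.

Could that explain the whole shift? I think it could. Inhibiting RhoA loosens the actin network that restrains these vesicles, and an hour is ample for them to travel a few micrometres. Fusion is a further regulated step, and retention at the surface is favoured by cAMP-dependent phosphorylation, which forskolin triggers but Scaff10-8 need not. Peripheral accumulation without insertion is therefore a serious possibility for this compound, and resemblance to forskolin cannot exclude it.

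I would write: "Scaff10-8 increased the peripheral-to-intracellular aquaporin-2 fluorescence ratio about threefold (0.5 to 1.5, versus 2.0 with forskolin; three preparations), indicating redistribution towards the cell periphery." I would drop "predominantly membrane" and avoid implying a threefold rise in surface channels or two-thirds of forskolin's functional effect. Whether insertion occurs cannot be judged from these images. That needs surface biotinylation, with an intracellular protein as a leakage control, ideally supported by a water permeability measurement under the same three conditions.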